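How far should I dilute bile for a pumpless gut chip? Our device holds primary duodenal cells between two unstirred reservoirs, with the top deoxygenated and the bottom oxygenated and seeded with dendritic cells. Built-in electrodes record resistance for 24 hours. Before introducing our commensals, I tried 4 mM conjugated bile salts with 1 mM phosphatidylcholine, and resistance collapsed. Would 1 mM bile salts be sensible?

**Best answer:** Add the commensals before lowering anything. In static, hypoxic cultures, bile and bacteria can each destroy an epithelium that survives both together, so your sterile chip cannot rule out 4 mM.

Run 0, 2, 4 and 8 mM at your present lipid ratio, with and without bacteria. Compare viability and dye leakage in combined chips against hypoxic chips given neither. Keep the dose nearest 4 mM that matches within replicate variation, even if either ingredient alone fails. Evidence is limited, so confirm this with your own donor and strains.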